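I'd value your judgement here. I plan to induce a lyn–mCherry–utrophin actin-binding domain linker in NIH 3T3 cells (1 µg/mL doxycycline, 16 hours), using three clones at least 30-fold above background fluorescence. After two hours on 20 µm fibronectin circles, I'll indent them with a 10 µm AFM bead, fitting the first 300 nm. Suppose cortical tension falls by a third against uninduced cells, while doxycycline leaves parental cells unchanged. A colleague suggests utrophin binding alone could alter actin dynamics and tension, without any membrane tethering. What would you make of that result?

Let's draw the linker with lyn in the membrane and utrophin on a filament. The parental control clears doxycycline, and three clones make an insertion accident unlikely, but neither separates tethering from binding.

How much binding would your colleague's explanation need? Abundant utrophin domain can stabilise filaments and compete with other actin-binding proteins, but losing a third of the tension would probably require substantial filament coverage. Thirtyfold above background doesn't give us a concentration. If we roughly assume a few micromolar linker against a hundred micromolar actin, average coverage is a few percent, a range in which this domain is usually a tolerable probe. Membrane anchoring concentrates it locally, but also limits its reach to roughly ten nanometres of a cortex perhaps two hundred thick. Most filaments should therefore remain undecorated, and those it does bind are thereby tethered.

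We can reasonably take the result as a real fall in cortical tension caused by the linker, with tethering the likelier explanation. Before stating that mechanism as established, we should measure mCherry–utrophin without lyn at comparable cortical fluorescence, alongside lyn–mCherry. I'd expect both to stay near uninduced values. If the untethered domain reproduced the drop, your colleague's explanation would gain the upper hand.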